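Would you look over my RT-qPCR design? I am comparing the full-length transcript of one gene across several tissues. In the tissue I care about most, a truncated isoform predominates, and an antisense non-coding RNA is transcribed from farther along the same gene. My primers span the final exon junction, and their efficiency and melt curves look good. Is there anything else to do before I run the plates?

Yes, map where the antisense RNA starts. Its promoter may also drive a sense RNA that splices an unannotated first exon onto your gene's 3′ exons. That would give exactly your amplicon, with the same melt curve, and masquerade as full-length message.

Redesign with the forward primer in a host exon before that promoter and the reverse in one after it, requiring splicing. Run both pairs, calibrated to a tissue rich in the full-length form. Excess distal signal suggests an internal start. This is known from mouse heart Trdn, so confirm it in your gene with 5′ RACE.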